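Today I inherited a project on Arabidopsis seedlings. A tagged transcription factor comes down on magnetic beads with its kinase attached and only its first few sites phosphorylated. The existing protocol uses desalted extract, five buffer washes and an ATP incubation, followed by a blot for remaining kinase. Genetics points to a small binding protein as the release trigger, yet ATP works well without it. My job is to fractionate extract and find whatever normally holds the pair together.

Before I book the cold room, I should try the cheapest missing component, ADP. The last phosphorylation would have left it in the kinase, and desalting and washing could remove it. ATP would then get straight in, making a protein that promotes exchange look unnecessary.

I will suspend the beads in 20 mM Tris pH 7.4, 150 mM NaCl and 10 mM MgCl₂ and preincubate them with or without 10 µM ADP. A pilot will show when longer loading stops reducing ATP-only release. With no further rinse, I will add buffer, 100 µM ATP, binding protein, or both, and sample for 15 minutes at 16 °C. My readout is kinase per transcription factor, relative to the start. Since ADP competes with ATP, I need to titrate their ratio and keep it matched.

The precedent is a single animal complex, so this is only a test. If loaded beads need both ATP and the protein for release, I will measure ADP dissociation next. If they behave like unloaded beads, I will start fractionating.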